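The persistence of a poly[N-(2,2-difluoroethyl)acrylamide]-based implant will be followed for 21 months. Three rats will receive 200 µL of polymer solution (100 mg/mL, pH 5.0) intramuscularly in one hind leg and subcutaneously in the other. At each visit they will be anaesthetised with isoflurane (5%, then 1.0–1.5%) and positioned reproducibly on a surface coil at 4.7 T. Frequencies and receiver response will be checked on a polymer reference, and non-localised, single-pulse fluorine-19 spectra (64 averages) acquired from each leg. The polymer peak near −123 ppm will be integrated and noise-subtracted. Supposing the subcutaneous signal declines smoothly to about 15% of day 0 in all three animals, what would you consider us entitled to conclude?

I begin with 20 mg of polymer per site, carrying roughly 0.3 mmol of fluorine. It should separate into a depot in the body, after which chains can remain there, dissolve and drain away, or be carried off by cells. Any cleaved fluorinated side groups should also leave. The coil sees whichever mobile fluorine remains nearby, so local spreading is largely still counted, whereas polymer in the liver looks the same as polymer excreted.

Could the anaesthetic be counted too? Isoflurane accumulates in fat, and a non-localised acquisition will detect it. However, its resonances lie near −81 and −87 ppm, at least 36 ppm from the polymer. At 4.7 T that is nearly 7 kHz, far more than the expected linewidths. With an adequate spectral width and a sensible baseline, it should contribute negligibly. Its metabolite trifluoroacetate, near −76 ppm, is further away still.

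I also wonder whether polymer could remain but become less visible. Collapse of the injected solution can broaden its resonance, but this should happen early, and an integrated single-pulse spectrum tolerates broadening much better than an echo image. To explain the result, most of the signal would have to disappear gradually through immobilisation or increasing distance from the coil. That seems unlikely for a hydrated, superficial depot with reproducible positioning and a checked receiver. The stored spectra would also show progressive broadening if it were important.

I would conclude that the subcutaneous depot clears gradually, with roughly 85% of its fluorine signal lost and about 15%, nominally 3 mg of polymer, remaining locally at 21 months. If the curve is exponential, that corresponds to a half-life of about eight months. This supports slow, incomplete clearance from the injection site. It does not establish chemical degradation or elimination from the body, and the intramuscular depot must be judged from its own curve.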